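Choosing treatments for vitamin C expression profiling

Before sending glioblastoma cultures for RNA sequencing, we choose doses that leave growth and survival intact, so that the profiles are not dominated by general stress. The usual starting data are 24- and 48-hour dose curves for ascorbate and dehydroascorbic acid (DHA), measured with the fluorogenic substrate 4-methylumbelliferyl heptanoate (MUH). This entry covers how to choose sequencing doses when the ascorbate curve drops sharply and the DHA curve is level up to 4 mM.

The customary choice is the highest dose that leaves MUH fluorescence unchanged, but for DHA this could mean sequencing a culture with only about half the control's cell mass. MUH sums esterase activity over the well, and that sum need not follow cell number. It detects ascorbate's toxicity well, which makes the level DHA curve look more trustworthy than it is. Test that curve before choosing a dose.

1. Repeat the dose series with one plate per time point, keeping untreated wells in the linear ranges of both MUH and the protein stain sulforhodamine B (SRB). Saturated signals conceal differences.
2. Image and count parallel wells, starting before treatment. Counts do not depend on enzyme activity.
3. Wash the assay wells with PBS and incubate with 100 µg/mL MUH at 37 °C for up to an hour. Use medium lacking serum and phenol red to limit interference. Read at 355 nm excitation and 460 nm emission.
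4. Straight afterward, wash those wells twice with cold PBS and fix with 10% trichloroacetic acid at 4 °C for 30 minutes. Reusing the wells prevents seeding differences from explaining a disagreement.
5. Rinse four times with water, dry, and apply 0.4% SRB in 1% acetic acid for 10–30 minutes. Rinse with 1% acetic acid so that only bound dye remains.
6. Dry, dissolve in 10 mM Tris base, and read at 520 nm. Subtract the 620 nm absorbance to remove optical background.
7. Report each assay as 100 × (treated − blank) / (untreated − blank), so that they can be compared dose by dose.
8. Choose a dose at which SRB and counts both remain near control. Where they fall, DHA is active, whatever MUH shows. A dead-cell stain is needed to tell killing from slowed growth.

The mismatch is documented in only a few glioblastoma lines, so measure it in each new line instead of applying a fixed correction.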